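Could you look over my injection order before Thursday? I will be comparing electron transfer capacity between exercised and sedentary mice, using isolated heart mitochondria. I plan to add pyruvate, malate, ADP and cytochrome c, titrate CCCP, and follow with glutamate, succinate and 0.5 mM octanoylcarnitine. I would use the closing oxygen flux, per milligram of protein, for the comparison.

Your order is fine. Octanoylcarnitine after uncoupling is a concern in permeabilized human platelets and blood mononuclear cells, where it may reduce flux and make capacity look too small. You are working with mouse heart mitochondria, for which the late addition remains appropriate and is not known to inhibit respiration. Expect no further rise when it goes in, as it does not stimulate uncoupled flux on NADH-linked substrates plus succinate. Run both groups as written and compare their final stable rates per milligram of protein.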